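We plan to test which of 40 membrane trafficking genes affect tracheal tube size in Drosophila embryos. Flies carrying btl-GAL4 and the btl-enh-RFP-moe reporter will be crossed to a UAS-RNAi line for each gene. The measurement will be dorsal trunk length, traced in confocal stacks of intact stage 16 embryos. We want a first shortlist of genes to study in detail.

**Suitability of the labels.** The btl reporter causes trouble when embryos are dissociated and RNA from the sorted cells is read as tracheal, because that RNA includes transcripts from tissues beyond trachea and midline. Our measurement is a length in an intact embryo, where the dorsal trunk is identified by its form and location. Sort purity plays no part, and btl-GAL4 drives in the trachea as required. We will use both tools as planned.

**Crosses.** All crosses will be raised at the same temperature. Each batch will include the driver crossed to a control RNAi line of matching background. We will take embryos from three independent collections per line.

**Imaging.** Embryos will be staged by gut morphology, mounted in a consistent orientation and imaged with fixed settings. Damaged embryos and stacks that miss part of the trunk will be excluded before genotypes are revealed.

**Measurement.** A scorer blind to genotype will trace one dorsal trunk per embryo in three dimensions, between the same anterior and posterior branch points. That length will be divided by embryo length. Broken trunks will be recorded as a separate phenotype.

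**Statistics.** Each line will be compared with its controls in a model that accounts for collection and batch. We will report the difference in normalised length with a confidence interval, and control the false discovery rate at 5% across the 40 comparisons. A line with no effect will not rule out its gene, since embryonic knockdown can be incomplete.

**Decision.** Lines that meet the threshold and shift length in the same direction in all collections will form the shortlist. Those genes will go forward for confirmation with an independent RNAi line or a mutant allele.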